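Seeing nematode larvae mature on heat-killed bacteria, you might hastily conclude that they have food to spare. Yet halving the ration can arrest them, although live bacteria can be diluted far further. Heating probably destroys nutrients that larvae need. A supply adequate for adults may thus fail a more demanding stage.

**Exercise**

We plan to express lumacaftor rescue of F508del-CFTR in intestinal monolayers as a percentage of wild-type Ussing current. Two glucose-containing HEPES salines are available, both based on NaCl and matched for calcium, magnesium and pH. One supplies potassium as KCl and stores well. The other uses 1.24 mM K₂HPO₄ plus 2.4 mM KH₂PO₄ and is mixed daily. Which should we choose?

**Solution**

The first recipe provides less, and a shortage can disable a demanding group while a tolerant one looks fine. Here the mutant resembles the larvae, and wild-type the adults, so the drug could look falsely weak.

In airway and thyroid epithelia, omitting phosphate lowers lumacaftor-rescued current about 2.5- to 4-fold without detectably changing wild-type. In intestine this is only a suspicion. Choose the second saline for both baths, keeping the apical sodium that the effect requires. Check matched inserts with and without phosphate at equal potassium, chloride and pH. If the dependence carries over, phosphate should raise CFTRinh-172-sensitive current in corrected monolayers but not in wild-type.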